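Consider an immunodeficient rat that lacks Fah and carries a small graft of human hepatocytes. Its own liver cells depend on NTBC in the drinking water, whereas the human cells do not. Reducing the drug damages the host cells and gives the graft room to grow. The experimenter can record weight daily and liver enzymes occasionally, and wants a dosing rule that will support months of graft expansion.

Slow growth requires many rounds of injury. If each round is survived with probability p, survival over n rounds is roughly p^n. With an illustrative p of 0.9, fifteen rounds leave only a fifth of the animals. Rescue must therefore be timely almost every time.

A weight trigger achieves that only if weight dependably falls before injury becomes irreversible. Mice decline over weeks, which leaves slack. Rats without NTBC die in roughly ten days, and their weight tracks ALT and AST poorly.

Lowering the dose slows the damage, but uninterrupted 0.2 mg/L still kills within weeks. It follows that duration must be capped in advance.

To find the cap, cycle small untransplanted groups and choose the longest phase repeatedly tolerated, judging survival, enzymes and fibrosis. The working solution is 7 days at 0.2 mg/L and 4 days at 5 mg/L, begun a week before transplantation and a week after retrorsine. Nine-day phases risk about half the animals. Welfare signs may only shorten a phase. Evidence is sparse, and timing's separate contribution is unmeasured.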